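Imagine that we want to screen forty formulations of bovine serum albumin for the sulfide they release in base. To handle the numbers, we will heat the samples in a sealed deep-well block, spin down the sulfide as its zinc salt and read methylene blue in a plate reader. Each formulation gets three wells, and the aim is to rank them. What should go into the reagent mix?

The tempting mix is alkali plus ascorbate, on the assumption that a reductant helps. Yet 0.45 M ascorbate removes much of the albumin signal in 0.2 M NaOH at 80 °C, and moving to wells does nothing to change that chemistry. Heat and alkali release sulfide on their own.

Why should ascorbate hurt? It may buffer the dilute base. We know that lower pH lowers the yield, but that doesn't establish it as the cause here. Ascorbate or its breakdown products might instead consume sulfide or hinder its capture by zinc. Comparing wells with and without it would reveal a loss without telling these explanations apart. Fortunately, leaving it out works whichever is true.

Give each well 50 µL containing 0.5 mg of protein, 100 µL of 0.4 M trisodium phosphate, 50 µL of 0.5 M SDS and 15 µL of 10% zinc acetate. Seal, heat at 95 °C for 45 minutes, wash the pellets and develop the colour. Delaying zinc until after heating forfeits about four-fifths of your signal, so load it beforehand and omit ascorbate.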